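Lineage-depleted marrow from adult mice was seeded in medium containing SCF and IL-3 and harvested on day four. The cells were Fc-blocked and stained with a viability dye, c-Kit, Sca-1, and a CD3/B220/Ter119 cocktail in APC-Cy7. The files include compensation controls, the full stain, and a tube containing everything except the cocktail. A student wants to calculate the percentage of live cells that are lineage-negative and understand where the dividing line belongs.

The day-four harvest settles the choice of control. Measured signal is the sum of autofluorescence, spillover, nonspecific binding and specific binding. The tube lacking the cocktail, a fluorescence-minus-one (FMO) control, measures the first two terms. The third becomes large after about two weeks in IL-3, when antibody-binding mast cells accumulate and call for isotype gating and heparin. At four days they have not accumulated, so the FMO approximates the whole background. Set the boundary at its upper edge, then divide the fully stained live singlets below it by all live singlets.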